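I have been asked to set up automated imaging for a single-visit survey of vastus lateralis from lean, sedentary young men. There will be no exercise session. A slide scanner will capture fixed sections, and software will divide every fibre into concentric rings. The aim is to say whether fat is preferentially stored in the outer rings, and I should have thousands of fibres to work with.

The obvious move is to scan Oil Red O slides. But that dye gives the edge a larger share than BODIPY 493/503 does, and averaging thousands of fibres won't remove a systematic difference. BODIPY isn't proven unbiased, though it resolves more droplets and measures content more repeatably. I should check that our scanner can resolve those droplets too.

I'll stain with BODIPY, scan within a day, and calculate percentage stained area per ring at uniform thresholds. I won't call anything preferential peripheral storage on Oil Red O evidence alone.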